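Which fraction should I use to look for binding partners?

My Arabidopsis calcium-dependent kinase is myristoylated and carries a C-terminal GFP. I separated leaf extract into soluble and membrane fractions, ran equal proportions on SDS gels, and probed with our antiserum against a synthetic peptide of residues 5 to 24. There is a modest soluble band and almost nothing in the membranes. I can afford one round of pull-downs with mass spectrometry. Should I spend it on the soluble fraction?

Best answer: Reprobe with anti-GFP before you book anything. Antisera to unmodified N-terminal peptides can barely register the myristoylated form on a denaturing blot, and starting the peptide after Gly2 is no protection. Since myristate favors membrane binding, your membranes could contain most of the kinase while the serum shows only a soluble, unmodified minority. You would then collect partners of the wrong pool.

Measure full-length GFP bands within the linear range, and calculate the membrane share as membrane/(membrane + soluble). Choose your fraction from that. If anti-GFP also finds little in the membranes, your original reading stands.

This behavior is known from a single serum, so test yours. Blot serial dilutions of wild type and G2A with both antibodies, confirming wild-type modification by tritiated myristate labeling. A much lower serum-to-GFP ratio for wild type suggests masking. Many of these kinases also carry palmitate on nearby cysteines, which G2A usually eliminates too. Cysteine mutants with and without G2A will help distinguish the two lipids from the substitution itself.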